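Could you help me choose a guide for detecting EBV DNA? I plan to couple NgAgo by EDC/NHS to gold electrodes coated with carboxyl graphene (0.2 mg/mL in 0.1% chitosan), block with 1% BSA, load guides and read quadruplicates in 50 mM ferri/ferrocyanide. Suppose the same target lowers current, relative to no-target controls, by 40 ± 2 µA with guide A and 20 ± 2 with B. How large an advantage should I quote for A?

If this comparison later proved misleading despite tight quadruplicates, I would look first at what happens when DNA meets the coating. Chitosan and graphene can both adsorb DNA, which then repels ferri/ferrocyanide and lowers the current without any guide recognition. Your no-target controls cannot see that, because they receive no target to adsorb.

However, the same target on the same coating should add about the same background to both guides, leaving the 20 µA difference intact. Only the ratio would shift: a 5 µA background makes the specific ratio 35/15, or about 2.3, and 10 µA makes it 3. Chitosan is mostly uncharged near neutral pH, and the carboxyl groups and BSA further discourage adsorption, so I would expect a modest contribution. Any such shared background would make twofold an underestimate and would not reverse your choice.

The other place I would look is loading, since A might occupy more of the immobilized NgAgo than B does. With the same protein batch and loading conditions, though, that is part of how well a guide works in your sensor, and each guide's own no-target control accounts for its baseline. It would matter only if you claimed a difference in intrinsic affinity.

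Choose A, and quote a current decrease 20 ± 3 µA larger than B's, or 2.0 ± 0.2 times the response at the target concentration tested, assuming your errors are independent and of the same kind. Describe this as a signal advantage, since a twofold gain in affinity or detection limit would need a concentration series. If you also want the ratio of strictly guide-dependent signals, measure the same target on scrambled-guide electrodes and subtract that response from both.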